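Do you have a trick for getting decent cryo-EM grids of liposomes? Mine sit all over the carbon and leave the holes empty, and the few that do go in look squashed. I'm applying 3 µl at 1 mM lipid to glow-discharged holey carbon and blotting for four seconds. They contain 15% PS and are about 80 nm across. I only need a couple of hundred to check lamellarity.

Try applying the sample two or three times. Liposomes stick to glow-discharged carbon, so saturate it first: apply 3 µl, wait 30 to 60 seconds, blot from the side by hand, then reapply and plunge. Raising the lipid to about 3 to 5 mM helps too.

The squashing suggests ice thinner than your vesicles. Blot for two to three seconds near 100% humidity, image the thicker ice near hole edges, and match osmolarity inside and out.

If the holes stay empty, use grids with a continuous 2 nm carbon film, which holds vesicles over the holes with adequate contrast for counting bilayers. Lacey carbon is also worth trying. Sample several ice thicknesses, because thin ice excludes larger, multilamellar vesicles and flatters your count.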